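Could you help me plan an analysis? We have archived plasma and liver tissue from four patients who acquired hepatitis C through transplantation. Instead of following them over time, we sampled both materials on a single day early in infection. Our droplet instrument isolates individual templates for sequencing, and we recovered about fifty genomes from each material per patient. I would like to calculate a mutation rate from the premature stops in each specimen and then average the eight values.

Make the patient your unit of counting. A genome with a stop can go on being copied, so one mutation may appear several times in the liver and again in plasma. Isolating templates in droplets does not make their origins independent, and averaging specimens would count that mutation repeatedly.

Start by checking for APOBEC3-type G-to-A excess at tryptophan codons. If you find it, estimate those target sites separately and retain their repeats unless there is evidence of common ancestry.

Next, compare every genome with its founder consensus and put each patient's liver and plasma stops in one table. Score one event for each combination of position and substitution. Keep matches separate between patients or clearly distinct founders. Sum these events as N, sum the possible stop-creating changes across all genomes as T, and use μ = 3N/T with exact Poisson limits.

Finally, check your depth. With n genomes per patient and R possible stop changes each, expect R × n(n−1)/2 × (μ/3)² coincidental pairs. This should be far below one for your hundred genomes, though deep sequencing would change that. Publish the repeats and the per-genome count's estimate as well.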